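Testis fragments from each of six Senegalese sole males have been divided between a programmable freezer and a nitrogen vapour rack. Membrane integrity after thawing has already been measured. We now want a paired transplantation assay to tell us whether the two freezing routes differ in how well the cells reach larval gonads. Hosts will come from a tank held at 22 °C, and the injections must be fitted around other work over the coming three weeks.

1. Concentrate the injections at the start of host metamorphosis, around 10 days after hatching. About one host in four takes up cells then, compared with one in ten or fewer several days earlier or later. Starting with the tiniest larvae and continuing whenever convenient would waste cells and could obscure a freezer effect.
2. Check the tank every morning, and pick unsettled fish of about 5.2 mm showing early eye migration. The optimum is not precisely established, so record each group's stage.
3. Inject both preparations from a male in one session, so that they meet equivalent hosts. If time runs out, use a later spawn when it reaches that stage.
4. Standardise delivery to keep the pairs comparable. Give one minute in 75 mg/L MS-222 in seawater, then 13 nL of equally concentrated, PKH26-labelled cells intraperitoneally.
5. Hold replicate groups near 20 °C, including uninjected siblings to show background fluorescence and mortality.
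6. Compare the proportions with labelled gonadal cells within each donor at three weeks. Report survival separately, since it answers a different question.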